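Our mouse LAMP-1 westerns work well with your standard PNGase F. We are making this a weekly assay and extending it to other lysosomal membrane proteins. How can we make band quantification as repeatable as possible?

The biggest gains come from staying in the linear range, normalizing to total protein, and running the same reference sample on every gel.

1. Make a large pooled reference lysate and store single-use aliquots at -80 °C. Digest one with each batch so that it tracks the whole procedure.
2. Run a twofold dilution series, about 2.5 to 40 µg, for each antibody, and choose a load in the middle of its linear range.
3. Keep your working digest conditions fixed, including protein concentration, enzyme units per microgram, time and temperature. Use a master mix and include a mock digest.
4. Standardize the gel, transfer and antibody incubations. Record lots, and compare old and new ones side by side before switching.
5. Image a total protein stain before blocking. It is usually more linear than actin, which also overlaps deglycosylated LAMP-1.
6. Use fluorescent secondaries if you can. Camera-based chemiluminescence suits scarce targets, provided substrate timing is fixed and nothing saturates.
7. Apply the same box and background rules each time. Quantify the collapsed band for abundance, and the entire smear in undigested lanes. Divide by total protein, then by the normalized reference.
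8. Spread experimental groups across gels, run duplicates, and average them so that each mouse or independent culture counts once.

Validate each new target on an uncut membrane with mock and digested lanes, because some antibodies lose binding when glycans are removed. For mouse LAMP-2, clone GL2A7 can give a blank lane after PNGase F. This varies between labs, so test it, and keep it for undigested samples if the signal fades. Antibodies against unglycosylated cytoplasmic regions are the safest choice. Multipass proteins often aggregate when boiled, so compare your usual denaturation with 37 °C for 30 minutes, checking that digestion still finishes. For mouse tissue, include a secondary-only check for IgG near 50 kDa.

Before going weekly, run the same samples on three separate days. A coefficient of variation below about 15 to 20% is a reasonable goal. Then chart a second control lysate against the reference each week to catch drift early.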